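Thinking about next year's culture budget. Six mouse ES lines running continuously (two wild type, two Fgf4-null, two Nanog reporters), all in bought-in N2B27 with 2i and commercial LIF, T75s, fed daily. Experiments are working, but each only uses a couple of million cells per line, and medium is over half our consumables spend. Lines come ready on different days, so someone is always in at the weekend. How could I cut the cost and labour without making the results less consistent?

The biggest saving is to scale down. A T75 gives far more cells than you use, so keep each line in one or two wells of a six-well plate, at 2 ml each instead of 12 to 15 ml, and expand into a T25 before experiments. That should cut medium use by roughly two thirds. Bank tested, early-passage vials, and only keep lines running if they're needed that month.

Put everything on Monday, Wednesday and Friday splits, seeding by count and adjusting each line's density so they come ready together. A lighter Friday seeding with extra medium will usually cover the weekend, but check morphology and Nanog reporter profiles for a few passages first.

Watch the Fgf4-null lines, which can slow markedly during prolonged serum-free culture and drift off schedule. Maintaining them in 2i/LIF with 10% ES-qualified FBS helps. Remove it at least a day before experiments and treat their controls identically. If you must stay serum-free, thaw fresh vials more often.

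After that, consider making N2B27 from DMEM/F12, Neurobasal and commercial supplements, reserving a tested B27 lot. It's usually cheaper, but at your reduced volumes the bought medium may be worth keeping for consistency. Buy LIF and inhibitors in bulk and freeze small aliquots. Change one thing at a time, so you can trace any shift in results.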